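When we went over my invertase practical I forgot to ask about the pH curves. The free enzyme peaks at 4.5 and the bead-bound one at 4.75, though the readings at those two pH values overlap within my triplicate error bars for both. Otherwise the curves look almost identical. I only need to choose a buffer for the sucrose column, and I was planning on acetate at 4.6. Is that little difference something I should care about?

No, acetate at pH 4.6 is a good choice. Since the readings at 4.5 and 4.75 overlap for both preparations, your data don't establish a shift. Invertase has a fairly broad optimum, so even a real shift that small would make very little difference to the column.

Use about 50 mM acetate, make up the sucrose in it, and equilibrate the column with around five bed volumes before starting. If your beads are calcium alginate, include about 10 mM calcium chloride to keep them firm. In the write-up, simply say that both forms had an optimum around pH 4.5 to 4.75, with no difference resolved by the triplicates.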